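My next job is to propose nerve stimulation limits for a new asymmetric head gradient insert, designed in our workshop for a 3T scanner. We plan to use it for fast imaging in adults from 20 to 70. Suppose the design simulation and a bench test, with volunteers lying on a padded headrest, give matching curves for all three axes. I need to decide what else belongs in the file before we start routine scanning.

Matching curves aren't enough for me to sign. On the Impulse head gradient at 7T, bench and simulation also agree, yet the left-right threshold in the scanner is about 40% below the bench value at 300 µs. The other axes roughly hold. Whether our insert has such a gap is an open question, so I'll start with the procedure that works on the Impulse.

First I'll retest a few people with measurable bench thresholds on x at 300 µs in the scanner, and add some young adults. I'll use the real RF coil, confirm the glabella at isocenter on localizers, and repeat 2 cm footward. Each run will climb by 20 mT/m to first sensation, then refine by 2 mT/m.

That footward shift buys about 40 mT/m on the Impulse. It's the first thing I'll try if x restricts us, using whatever gain I measure here.

Adjusting the bench data for age and position is an unproven substitute. Our x limit will come from scanner measurements at several rise times, at our deepest position, in people aged 20 to 70.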